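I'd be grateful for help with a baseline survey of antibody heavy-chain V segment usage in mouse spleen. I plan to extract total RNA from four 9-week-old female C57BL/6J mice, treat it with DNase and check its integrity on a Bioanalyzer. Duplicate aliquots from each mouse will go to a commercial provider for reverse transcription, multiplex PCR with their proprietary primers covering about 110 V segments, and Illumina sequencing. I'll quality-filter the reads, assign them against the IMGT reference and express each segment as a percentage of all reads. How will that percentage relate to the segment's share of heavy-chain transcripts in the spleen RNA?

In multiplex PCR, each V primer binds and amplifies with its own efficiency, and differences compound. A 10% per-cycle advantage becomes roughly sevenfold over 20 cycles. Read percentages therefore reflect both transcript abundance and primer performance, so they won't reliably equal transcript shares. Some segments may be inflated or depleted severalfold, and poorly primed ones may look absent. Duplicates and all four mice share this bias, so close agreement won't establish accuracy.

Ask whether the provider corrects for it using molecular barcodes and synthetic templates of known abundance. Otherwise, use 5′ RACE with constant-region primers and unique molecular identifiers, which avoids V-specific priming and better suits a baseline survey.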